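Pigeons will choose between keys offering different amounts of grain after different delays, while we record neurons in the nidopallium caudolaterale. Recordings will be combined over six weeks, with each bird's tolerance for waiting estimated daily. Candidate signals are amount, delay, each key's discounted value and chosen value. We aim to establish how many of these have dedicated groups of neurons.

The count will come from regression, adding signals while each explains at least another 5% of responses. Once clustering is confirmed, we will rank subsets of that size by adjusted mutual information between spherical k-means clusters and nearest-signal assignments. The highest score across all sizes will be treated as conservative, because discounted value correlates with amount and delay, and daily changes in patience can blur neighbouring clusters together. Since the shortfall in pigeons is uncertain, we will estimate it by simulating known signals with our correlations, noise and daily variation.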